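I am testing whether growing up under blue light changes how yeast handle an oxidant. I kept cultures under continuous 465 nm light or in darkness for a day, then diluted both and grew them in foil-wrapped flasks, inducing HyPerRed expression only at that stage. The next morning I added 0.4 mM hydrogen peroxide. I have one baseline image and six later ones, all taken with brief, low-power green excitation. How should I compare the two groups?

The standard analysis reads fold change over baseline as the peroxide response, and its weakness is that any bleaching is counted too. That matters when blue light shines on HyPerRed for minutes during a recording. Fluorescence can then sink while peroxide builds up, and you need to divide by an equally illuminated, peroxide-insensitive C199S control.

Your light treatment ended before you induced the sensor, and seven gentle exposures should bleach very little. You can use the standard analysis as it stands.

Outline the cells, take the median fluorescence of each in every image, and divide by that cell's baseline value. This also accounts for differences in starting brightness between the cultures. Plot each group's average with its uncertainty, expecting a rise after the addition. Compare the groups at a common time, using a Mann–Whitney test if the per-cell values are skewed, and check that independent cultures agree. A smaller rise means a smaller relative change in sensor oxidation, and you can report it that way.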